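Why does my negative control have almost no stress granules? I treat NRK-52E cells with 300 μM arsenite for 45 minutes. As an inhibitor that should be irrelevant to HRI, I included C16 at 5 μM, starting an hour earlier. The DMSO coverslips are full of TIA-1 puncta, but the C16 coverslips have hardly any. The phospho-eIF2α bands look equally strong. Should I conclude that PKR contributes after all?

Those data do not establish a role for PKR. Losing granules while keeping eIF2α phosphorylation is expected with that C16 schedule, and places the block downstream of the phosphorylation or parallel to it. Pathway diagrams miss the fact that C16, like actinomycin D, drives HuR and TIA-1 into the cytoplasm. Although TIA-1 promotes aggregation, the arriving proteins are thought to bind enough free mRNA to prevent assembly.

Your most useful next experiment is a HuR stain of C16 and DMSO cells, each with and without arsenite. Compute mean nuclear intensity over mean cytoplasmic intensity cell by cell. Smaller values with C16 indicate redistribution.

Also switch your granule marker to endogenous YB-1, because the drug changes the TIA-1 background. Multiply total granule area by the granules' mean brightness above adjacent cytoplasm, and graph this against the HuR ratio while varying concentration and preincubation. Use a knockdown to test PKR.

Describe any redistribution as accompanying granule loss. Causation remains unproven, and C16 could also change how RNA-binding proteins are phosphorylated.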